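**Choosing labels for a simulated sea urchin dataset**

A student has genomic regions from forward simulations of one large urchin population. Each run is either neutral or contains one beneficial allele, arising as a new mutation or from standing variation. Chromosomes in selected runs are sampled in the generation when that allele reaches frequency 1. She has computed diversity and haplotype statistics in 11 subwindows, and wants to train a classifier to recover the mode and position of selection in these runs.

At allele frequency p, a sample mixes a fraction p of swept chromosomes with 1 − p unswept ones. When p is below 1, a hard sweep's center can therefore resemble a completed sweep's flank, drawing linked calls rather than soft ones and requiring partial-sweep classes.

Here p = 1, so the unswept fraction vanishes. Two origins times two positions, central or flanking, plus neutrality give the usual five classes. Train on those, normalizing each statistic across subwindows. Reported performance varies between groups, so check a confusion matrix from held-out runs.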